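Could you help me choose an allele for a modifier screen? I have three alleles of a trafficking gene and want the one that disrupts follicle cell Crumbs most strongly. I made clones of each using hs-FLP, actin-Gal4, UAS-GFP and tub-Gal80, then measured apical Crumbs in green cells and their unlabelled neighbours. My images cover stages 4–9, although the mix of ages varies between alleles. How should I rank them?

The usual approach is to rank the average defect in green cells, but green may not mean mutant. From stage 6, cells retaining Gal80 can express GFP, probably because actin-Gal4 outgrows repression. If a fraction f of green cells are non-mutant, you measure roughly (1 − f) times the real effect. Your strongest allele could rank last simply because its chambers were older.

1. Stage every chamber and rank the alleles at matched stages before 6. This matters most. Treat your later genotypes as uncertain.

2. If you need older chambers, remake the clones so that they are marked by loss of ubiquitin-driven nuclear GFP or RFP. Tease ovarioles apart gently with needles, and pipette only after fixation, with 1000 µl tips.

3. Check those samples for false clones, since damaged cells can look healthy while losing both nuclear GFP and Crumbs. Retained Armadillo or Bazooka does not exclude damage. Seek twin spots away from the naturally bright polar and stalk cells, and distrust residual GFP or dimmed adjacent nurse cells. Reject patches with condensed DNA and diffuse nuclear signals, although this check's sensitivity is unknown. Also inspect identically handled ovaries that cannot form clones.

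4. Measure leakage at each stage, because the stage 6 boundary comes from one laboratory's unquantified observation. Use matched flies without FLP, keeping temperature, staining and imaging identical. Unshocked siblings can contain spontaneous clones. Accept a brightness cutoff only if it separates leaky cells from independently confirmed mutants.

5. From the green fractions in controls (L) and stage-matched experimental chambers (G), estimate the mutant fraction as m = (G − L)/(1 − L), then f = 1 − m/G. This rough guide assumes that all mutants are green and that both groups leak equally.

6. Before committing to an allele, compare penetrance with independently marked clones of the same stage. If the unaffected mutants vanish, mislabelling is likely. If they remain, consider perdurance or residual function.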